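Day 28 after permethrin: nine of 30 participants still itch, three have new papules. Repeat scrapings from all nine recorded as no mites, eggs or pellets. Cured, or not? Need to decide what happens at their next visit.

The six with itch alone are probably cured, but I would not count the three with new papules as cured. Itch can last four to six weeks after successful treatment, whereas new lesions at day 28 suggest active scabies. Negative scrapings don't settle it, because ordinary scabies involves only about 10 to 15 mites and scraping often misses them.

For those three, the likeliest explanations are incomplete treatment or reinfestation from an untreated contact. Ask about missed areas, handwashing after application, the second dose and who else itches at home. Improvement followed by relapse suggests reinfestation, while no improvement suggests failed treatment. Dermatitis or a lingering immune reaction can also produce papules. Suspect reduced permethrin susceptibility if application and contact treatment were sound.

Bring the three back this week, and examine all nine with a dermatoscope, including finger webs, wrists, feet and genitals. Look for the dark triangle at the end of a fresh burrow and scrape there into mineral oil, which preserves pellets and lets you see movement. Have the reader record mite fragments and broken eggshells separately, since a slide marked "no mites, eggs or pellets" may still contain them. They can linger after successful treatment, so on their own they call for a closer look and do not prove failure.

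Retreat anyone with a live mite, a fresh burrow or continuing new papules in typical sites. If application was doubtful, repeat 5% permethrin under supervision for 8 to 12 hours, and again in seven days. If it was sound, use oral ivermectin at 200 micrograms/kg with food, repeated after 7 to 14 days, generally avoiding it in pregnancy and children under 15 kg. Treat contacts the same day and wash bedding and clothes at 60°C.

Give those with itch alone an emollient, adding a topical steroid once the examination is clear. Review all nine two weeks later, using photographs to identify new lesions. If papules persist after supervised retreatment, reconsider the diagnosis and consider biopsy.

Apply your protocol's cure definition as written. If it counts new lesions as failure, you have 27 of 30 cured, provided the other 21 are clear. Report residual itch and rescue treatment separately.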